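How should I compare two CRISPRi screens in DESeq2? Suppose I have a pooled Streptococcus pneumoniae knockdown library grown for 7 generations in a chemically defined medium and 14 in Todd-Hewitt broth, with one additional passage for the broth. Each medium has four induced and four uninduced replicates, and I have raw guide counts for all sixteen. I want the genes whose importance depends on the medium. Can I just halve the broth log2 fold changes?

Halving is unsafe. Exponential growth predicts twice the log2 fold change from twice the generations, but in a pooled S. pneumoniae CRISPRi library, 7- and 14-generation conditions do not scale linearly. The leftovers can look like medium-specific requirements. Shifting library composition is one possible explanation, and real effects of medium or handling are another.

Matching generations is best. With existing counts, plot each guide's broth value against its defined-medium value and flag near-zero counts. If the line is straight with slope near two, halve away. If it bends only at flagged guides, report those as bounds and scale the remainder.

Otherwise, harvest one medium at 7 and 14 generations with similar handling. If the mismatch goes away, suspect medium or handling and don't normalize it out. If it stays, repeat with matched generations or try cyclic LOESS, which aligns samples along smooth curves. It assumes most guides behave alike, so it can remove real global differences. Start with this adaptation, whose accuracy has yet to be established:

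1. Convert to counts per million. Within each medium, average the uninduced replicates to get each guide's baseline, b, and drop poorly covered guides.
2. Estimate strain doublings as n = m + log2((x + 0.5)/b), where x is induced abundance and m is 7 or 14.
3. Put these in a matrix N, with guides as rows and all eight induced samples as columns. Obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess").
4. Rebuild induced counts as b × 2^(n* − m), rescale to each sample's original total, and round. Keep uninduced counts raw.
5. Replot, then fit ~ condition * exposure. If the slope is now near one, code exposure as induced/uninduced so you don't correct twice. If not, use generations of induction (zero for uninduced), centered and scaled.
6. Test interactions with lfcThreshold=1 and alpha=0.05. The threshold's units follow your exposure coding.

Confirm any hit that relies on the correction with individual mutants or a generation-matched screen before accepting it.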